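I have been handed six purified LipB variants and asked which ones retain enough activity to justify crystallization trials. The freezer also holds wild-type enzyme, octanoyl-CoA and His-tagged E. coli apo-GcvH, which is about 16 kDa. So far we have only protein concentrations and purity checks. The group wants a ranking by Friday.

The ranking depends on telling product from substrate. My instinct is to dismiss SDS-PAGE, since 126 Da is under 1% of the mass. But GcvH is small and acidic, so it binds SDS poorly and mass predicts its mobility badly. The octanoylated form runs visibly below apo on an ordinary 12% SDS gel, which is a better first choice than a 12% native gel.

I will incubate each enzyme at 5 µM with 25 µM GcvH and 75 µM donor in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl at 30 °C. I need several samples within thirty minutes, because a two-hour endpoint could make slow variants look normal. Each goes straight into SDS loading buffer, to 1× final.

First I should confirm that apo protein mixed with wild-type endpoint product gives two bands. Then I can rank variants by how quickly lower / (upper + lower) rises, ignoring LipB and using a no-enzyme lane to locate apo. The shift is established only qualitatively, so I will calibrate with known mixtures and settle close calls by HPLC.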